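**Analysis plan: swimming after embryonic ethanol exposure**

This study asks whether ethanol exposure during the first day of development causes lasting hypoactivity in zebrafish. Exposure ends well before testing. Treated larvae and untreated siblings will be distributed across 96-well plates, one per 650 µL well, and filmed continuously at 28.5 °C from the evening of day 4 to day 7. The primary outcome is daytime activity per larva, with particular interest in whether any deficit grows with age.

A quick analysis could attribute a late decline to ethanol or age when housing contributed to it. In open wells, losing a fifth of the water raises salt concentration by a quarter. Daily refilling reverses this abruptly and disturbs the animals, and the groups need not respond alike.

Plates will therefore be sealed. We will fill wells to about the rim, dry the rims, apply optical qPCR film from one edge, and press around each well. No feeding, refilling, or medium exchange will follow. Although oxygen is a natural concern, sealing causes no evident harm under these conditions. Movement thresholds will be verified through the film in light and darkness.

Wells with bubbles at loading, or bubbles or leaks at the end, will be excluded before groups are compared, because tracking there is unreliable. A pilot plate will establish how many spare larvae to load and whether exposed larvae also tolerate sealing.

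We will compare activity separately for each day. The reported improvement with film is unquantified, and its link to salinity is untested. If controls lose their daytime activity, we will inspect health, temperature, and seals, then compare sealed and refilled siblings.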